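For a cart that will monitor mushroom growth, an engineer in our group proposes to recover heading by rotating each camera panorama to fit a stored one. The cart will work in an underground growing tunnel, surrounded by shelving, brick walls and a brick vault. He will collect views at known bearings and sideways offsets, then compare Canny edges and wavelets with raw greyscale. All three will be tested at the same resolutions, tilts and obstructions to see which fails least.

The thing to look for in a comparison like this is sky in the images. In simulated tussock habitat, raw greyscale can trail the feature encodings badly, yet with level, clear views at 1°/px it catches edges and overtakes wavelets once the sky is set to zero. Where there is sky, a fair report therefore needs sky-adjusted pixels as well as raw ones.

This cart works underground, and everything above it is brick. A correct sky mask would be empty, and filling it would leave every pixel as it was. An extra column for sky-adjusted pixels would simply duplicate the raw one, so raw greyscale is the appropriate reference for his question.

The rest of the design is sound. Resolution, tilt and obstruction can change which encoding wins, and he already matches them across all three candidates. A convenient score is the sideways offset at which 10% of locations have heading errors above 22.5°. He should proceed as proposed and choose the encoding that tolerates the largest offset under the cart's working conditions.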